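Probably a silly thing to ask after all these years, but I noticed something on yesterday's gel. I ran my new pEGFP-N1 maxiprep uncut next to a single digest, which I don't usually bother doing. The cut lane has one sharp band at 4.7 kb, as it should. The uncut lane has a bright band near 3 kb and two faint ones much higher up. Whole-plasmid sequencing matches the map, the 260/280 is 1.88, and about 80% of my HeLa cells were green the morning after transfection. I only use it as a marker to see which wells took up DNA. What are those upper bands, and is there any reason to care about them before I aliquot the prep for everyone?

They're almost certainly normal forms of your plasmid, and there's no reason to care about them for a transfection marker. Uncut DNA runs according to shape as well as size, so from the bottom up you're most likely seeing these:

1. The bright band near 3 kb is supercoiled monomer, which is compact and outruns linear DNA of the same length.
2. The lower faint band is probably nicked, open circular plasmid, a little of which turns up in nearly every prep.
3. The top band is probably a dimer, formed by recombination in the bacteria. Nicked monomer and supercoiled dimer can swap places depending on the gel, so the order isn't certain.

Your digest is the useful check, because all of these give the same 4.7 kb fragment when cut, whereas genomic DNA or an unrelated plasmid would generally leave a smear or extra bands. With matching sequence and 80% green cells, you have a good prep, so go ahead and aliquot it. Store the tubes at -20°C with the concentration on the label, and keep a working one in the fridge.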